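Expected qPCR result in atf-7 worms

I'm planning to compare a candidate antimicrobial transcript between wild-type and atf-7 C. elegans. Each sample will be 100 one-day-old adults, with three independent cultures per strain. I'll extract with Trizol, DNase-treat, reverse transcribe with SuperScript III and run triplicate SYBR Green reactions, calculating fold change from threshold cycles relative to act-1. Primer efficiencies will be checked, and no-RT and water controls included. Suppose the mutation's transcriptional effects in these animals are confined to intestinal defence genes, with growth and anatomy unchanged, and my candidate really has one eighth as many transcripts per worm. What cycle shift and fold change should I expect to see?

I start with the arithmetic: one eighth is three halvings, so with perfect doubling the mutant needs three extra cycles to reach threshold. For that to survive the procedure, the reference must hold steady and nothing must saturate.

Could act-1 differ between strains? A twofold drop would shrink the apparent reduction to fourfold, and it would take an eightfold drop to erase it. But the effects here are confined to intestinal defence genes, and growth and anatomy are unchanged, so actin per worm should match. Defence transcripts are also too small a share of total RNA to shift its proportion much. I can set that aside.

Might anything run out? A hundred adults should yield very roughly 1 to 3 µg of RNA, within the 5 µg or so that a SuperScript III reaction accepts. Abundant act-1 should cross threshold somewhere in the mid to high teens with ordinary cDNA dilution. At the other end, even ten candidate transcripts per cell in twenty intestinal cells would give 20,000 per sample. If a hundredth reached each well, I would have roughly 200 copies for wild type and 25 for the mutant, which is still measurable, and an expressed defence gene will probably be far above that.

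So I expect act-1 to stay put and the candidate to appear about three cycles later in atf-7 worms, giving a ΔΔCt of +3 and relative expression of 0.125, an eightfold reduction. At 90% efficiency the shift would be about 3.2 cycles, and correcting for efficiency would return the same one eighth.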